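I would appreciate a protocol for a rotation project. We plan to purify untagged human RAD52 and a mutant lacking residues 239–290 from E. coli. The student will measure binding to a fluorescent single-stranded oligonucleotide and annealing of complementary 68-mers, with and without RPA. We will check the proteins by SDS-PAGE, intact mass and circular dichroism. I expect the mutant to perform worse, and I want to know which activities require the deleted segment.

The most important step is to compare the proteins in the same ring form. RAD52 can contain open and closed rings, and none of your three checks distinguishes them. In one lab's preparations, closed rings bind single-stranded DNA about tenfold more weakly, anneal less well and lack stimulation by RPA. Your deletion also increases their share there, so an unseparated mutant could show defects that its open rings do not have.

1. Examine both preparations. Labs differ on ring forms and on RPA stimulation, and wild type can be mostly open or show only closed rings. Run high-resolution cation exchange in 25 mM HEPES pH 7.0 with reductant, from 0.2 to 0.6 M NaCl.

2. Separate any two peaks. Open rings elute first, so hold the salt there for five column volumes before resuming the gradient. Use 0.278 M for wild type, and follow the mutant's own trace because deletions can move the peak.

3. Gel-filter each pool separately, identify it by electron microscopy class averages, and record the proportions. Mass photometry will not tell the forms apart.

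4. Match ring concentrations by dividing the subunit concentration by ten for open pools and eleven for closed pools. These values are nominal, since open rings can be smaller, and monomers and short oligomers can outnumber rings at 10 nM protein.

5. Measure DNA binding for every pool. This also shows whether the forms differ in your hands.

6. Measure annealing in magnesium buffer with your 68-mers at 0.33 nM, with and without 0.33 nM RPA. Start below one ring per strand and titrate upward, because excess RAD52 inhibits. Confirm that RPA stimulates your wild type before interpreting its failure to stimulate the mutant.

Proteins that have the same single form can be compared directly, whereas having no shared form prevents you from blaming the segment alone. Assign to residues 239–290 only those defects that remain between matching pools, ideally open with open.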